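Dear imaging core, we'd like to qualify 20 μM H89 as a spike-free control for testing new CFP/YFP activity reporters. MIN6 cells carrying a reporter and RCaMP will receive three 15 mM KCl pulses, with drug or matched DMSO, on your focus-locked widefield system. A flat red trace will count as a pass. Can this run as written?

Focus drift during exchanges is the common worry, but the lock handles that. Your pass criterion, however, rewards seeing nothing, and an insensitive measurement passes such a test whenever an inhibitor leaves a small remainder. If RCaMP overlooks residual spikes, you could reject a good reporter for responding in your supposedly spike-free control.

With these cells and pulses, H89 can indeed silence RCaMP while Ca²⁺ keeps spiking, probably because the rises become too small for its affinity. Please add sister dishes carrying RCaMP and high-affinity YC-Nano50, with no activity reporter, since that needs the same CFP/YFP channels. We'll run identical pulses with and without H89, applying it beforehand and in every wash. Both indicators should follow each DMSO pulse. If YC-Nano50 shows reversible, pulse-locked rises under H89 that exceed buffer-only exchanges, spikes persist, and the condition fails as your control.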